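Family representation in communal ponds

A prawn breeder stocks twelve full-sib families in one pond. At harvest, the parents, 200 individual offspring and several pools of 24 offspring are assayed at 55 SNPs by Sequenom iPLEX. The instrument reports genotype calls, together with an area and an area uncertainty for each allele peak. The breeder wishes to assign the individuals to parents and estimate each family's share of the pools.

The customary ratio of raw areas scatters homozygotes inward, because absent alleles often receive some area. Subtracting uncertainties can tighten these clusters with little effect on heterozygotes. Calculate x = area_A − uncertainty_A and y = area_B − uncertainty_B, omit totals below about 3, and zero remaining negatives. Base assignments on p = atan2(y, x)/(π/2), in radians. Support is limited, so confirm the tightening graphically.

Before estimating shares, interpolate pool frequencies through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1) for each SNP, clamping outside. Heterozygote correction alone cannot fix a homozygote mean near 0.75.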